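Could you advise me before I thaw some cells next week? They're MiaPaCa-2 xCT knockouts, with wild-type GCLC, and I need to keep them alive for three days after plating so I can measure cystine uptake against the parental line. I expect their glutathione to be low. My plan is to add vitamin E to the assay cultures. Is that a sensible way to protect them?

Adding vitamin E is standard, and its weakness is that low glutathione doesn't always mean ferroptosis. Pancreatic cancer cells without GCLC die partly through caspases despite vitamin E, so they get fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol by default. Those knockouts also need their own vitamin E rescue check, as outcomes vary among labs.

Your cells retain GCLC and lack xCT. Such knockouts die by ferroptosis, and vitamin E protects them. Plate them with vitamin E and measure cystine uptake on day three as you intended.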